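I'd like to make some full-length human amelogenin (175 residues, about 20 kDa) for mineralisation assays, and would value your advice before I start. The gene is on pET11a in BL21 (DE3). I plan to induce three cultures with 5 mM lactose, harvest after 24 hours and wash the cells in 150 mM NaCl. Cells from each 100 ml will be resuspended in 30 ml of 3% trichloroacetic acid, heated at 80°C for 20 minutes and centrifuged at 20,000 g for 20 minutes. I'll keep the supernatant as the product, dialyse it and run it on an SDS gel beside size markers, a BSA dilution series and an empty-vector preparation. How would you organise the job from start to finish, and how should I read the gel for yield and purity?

I'll start with what the gel can see, which is only protein that stays dissolved through the hot acid, the spin and dialysis. Amelogenin is disordered and very soluble in dilute acetic acid, so heating in that acid can leave it in solution while host proteins aggregate. But trichloroacetic acid does more than lower pH: it precipitates proteins, including disordered ones. At 3%, roughly 0.18 M, it is already in the range used for deproteinising samples. For this plan to work, a fairly hydrophobic 20 kDa protein would have to escape almost entirely, and I'd expect most to join the pellet.

Degradation is my other concern. Twenty minutes at 80°C near pH 1 could nick some chains, particularly at aspartate, but that is probably secondary to precipitation. In acetic acid, at roughly pH 2.5 to 3, it should be minor.

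What would I see with no product? The supernatant would be almost blank, like the empty-vector lane, which could be mistaken for failed expression. A faint band on an empty background could also look impressively pure despite dismal recovery. Whole-cell and pellet samples would distinguish these outcomes.

As written, I expect little or no amelogenin in the supernatant, so I'd replace the trichloroacetic acid with 3% acetic acid. I'd grow, induce and wash as planned, save a whole-cell sample, then heat, spin and dialyse cold against dilute acetic acid, since amelogenin aggregates near neutral pH. I'd load equal culture equivalents of cells, pellet and supernatant, looking for a band at roughly 20 to 25 kDa that the empty vector lacks. For yield, I'd compare it with BSA in the linear range and scale by dialysed volume, confirming by A280 because dye binding differs. For purity, I'd take its share of a heavily loaded lane, then confirm full length by intact mass before mineralisation assays.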